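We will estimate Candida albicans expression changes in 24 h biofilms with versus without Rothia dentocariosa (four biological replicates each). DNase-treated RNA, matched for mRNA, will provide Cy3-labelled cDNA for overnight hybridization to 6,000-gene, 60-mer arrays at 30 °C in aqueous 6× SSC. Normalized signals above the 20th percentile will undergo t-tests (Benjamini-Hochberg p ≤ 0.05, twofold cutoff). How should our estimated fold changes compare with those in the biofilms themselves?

A labelled cDNA arriving on this array meets about 1 M sodium, no formamide and a temperature of 30 °C. Its perfect 60-mer duplex would melt at roughly 85 °C, so it sits some 55 °C below that point, whereas selective hybridization usually needs a gap of about 20–25 °C. Within minutes it can fold or pair through short, imperfect matches, and overnight it has little reason to let go. It meets many wrong probes before its own. Stringent washing could remove some mispaired molecules, but would not deliver them to their proper spots.

Each spot therefore collects signal from many transcripts, most of them unchanged. As an illustration, a true rise from 100 to 400 units, with 300 units of cross-hybridization added to both, reads as 1.75-fold and fails the cutoff. Neither normalization nor the percentile filter removes this probe-specific background.

Labelling bias or noise could create apparent changes, but a shared dye and the statistical thresholds make that a smaller concern. Any Rothia cDNA could, however, stick under these conditions and raise some spots only in mixed samples.

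The estimated fold changes should mostly be compressed towards one, understating the changes in the biofilms and missing many, especially for scarce transcripts. Hybridize at about 60–65 °C, or near 42 °C with suitable formamide, wash stringently, and check selected genes by RT-qPCR.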